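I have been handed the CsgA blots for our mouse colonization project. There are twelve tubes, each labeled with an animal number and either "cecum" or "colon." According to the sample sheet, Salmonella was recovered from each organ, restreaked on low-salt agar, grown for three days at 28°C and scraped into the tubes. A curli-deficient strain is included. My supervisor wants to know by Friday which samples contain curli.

Do these need extra processing? Curli embedded in intestinal tissue can stay in the well after one formic acid treatment, which is why tissue gets three rounds of acid, freezing and lyophilization. But my tubes hold bacteria scraped from agar, with no tissue in them. The ordinary preparation should be enough. I will treat the pellets once with 90% formic acid in the hood, dry them, resuspend them in SDS sample buffer and blot beside the deficient strain. I will report the bands as evidence of curli made on plates.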